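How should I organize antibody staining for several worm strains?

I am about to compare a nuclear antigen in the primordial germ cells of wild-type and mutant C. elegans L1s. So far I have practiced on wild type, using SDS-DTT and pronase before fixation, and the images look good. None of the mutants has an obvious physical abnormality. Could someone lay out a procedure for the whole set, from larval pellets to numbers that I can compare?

The fluorescence in these images arises only after antibody gets past a partly digested cuticle, so brightness reflects access as well as antigen abundance. Even strains with no reported cuticle defect open at very different rates. Some need 7 minutes of pronase, others need 15–30, and an occasional one resists even that. Copying your wild-type time could leave one mutant falsely dark and disintegrate another. The essential step is to watch every tube and stop each at the same visible stage.

1. Prepare similarly sized packed pellets. About 5 µL is enough, and 40 µL is the maximum.
2. Wash in water. Treat for exactly 2 minutes with 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose).
3. Add 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times in egg buffer.
4. Add 100 µL of 15 mg/mL pronase E in egg buffer at room temperature. Pass the suspension through a 25-gauge needle a few times per minute.
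5. Examine 1–2 µL from every tube every few minutes under a dissecting microscope. **A tube is ready as soon as fragments and single cells begin to increase.** The cells resemble dust at 100×. Keep dissociation partial so that neighbors stay together.
6. Immediately add 900 µL L-15 containing fetal bovine serum and note the time. Spin for 3 minutes at 1,300 × g, wash twice in that medium, fix, and stain.
7. Confirm that somatic nuclei stain. Within single slices, divide each germ nucleus's mean fluorescence by that of its nearest somatic nucleus, then average per worm. This assumes that the mutations leave somatic signal unchanged.

Pilot each strain, and count absent staining in one still intact at 30 minutes as a technical failure. These times come from one laboratory, and their effect on staining has not been systematically tested, so check whether ratios follow digestion time across replicates of one strain.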